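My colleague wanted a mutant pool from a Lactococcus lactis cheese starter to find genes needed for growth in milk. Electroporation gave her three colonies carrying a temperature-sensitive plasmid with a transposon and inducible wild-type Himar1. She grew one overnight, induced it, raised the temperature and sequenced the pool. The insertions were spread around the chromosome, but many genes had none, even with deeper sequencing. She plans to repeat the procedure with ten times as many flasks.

The plasmid only has to last through colony growth and one overnight culture before it is cured. Such brief expansion on a temperature-sensitive vector is a reason to try hyperactive Himar1 C9 (Q131R plus E137K) before multiplying flasks. C9 is about 50 times as active as wild type in E. coli, although the gain in this starter needs checking.

She should use the strongest enzyme her strain can carry for the whole procedure. Obtaining colonies does not establish that, since leaky transposition can cause losses that compound during growth. She should passage C9 transformants beside an empty-vector control, under selection at the permissive temperature, for at least the production period.

If they hold up, adding a riboswitch could merely cost insertions. If they fail or decline while transposon-only and transposase-only controls thrive, she should move to E137K alone under an inducible promoter plus a riboswitch, and retest.

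She can then sequence induced and uninduced samples, count unique chromosomal junctions, and pool independent inductions until that count plateaus at adequate depth.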